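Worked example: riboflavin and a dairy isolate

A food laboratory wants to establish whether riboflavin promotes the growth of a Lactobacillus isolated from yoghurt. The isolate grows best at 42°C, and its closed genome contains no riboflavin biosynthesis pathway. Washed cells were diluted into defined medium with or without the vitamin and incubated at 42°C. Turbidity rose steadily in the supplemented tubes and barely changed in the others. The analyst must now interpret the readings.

The straightforward reading is correct: riboflavin supports this isolate's growth. Extra temperatures matter when an organism makes the vitamin itself, since a supplement's benefit can then be absent at the optimum and appear elsewhere. Laboratories disagree about that effect, so it should be checked directly in such strains. This isolate has no synthesis pathway and needs the vitamin even at its optimum. Keep the 42°C design, fit ln(blank-corrected OD) against time for exponentially growing tubes, and report ln2/slope as the doubling time. Record the unsupplemented tubes as showing no sustained growth.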